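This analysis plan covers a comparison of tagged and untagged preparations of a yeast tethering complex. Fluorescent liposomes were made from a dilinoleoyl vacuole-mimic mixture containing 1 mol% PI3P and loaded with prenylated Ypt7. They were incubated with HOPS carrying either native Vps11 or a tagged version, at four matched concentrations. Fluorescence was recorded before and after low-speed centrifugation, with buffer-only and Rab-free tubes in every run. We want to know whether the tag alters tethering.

A pelleting signal reflects both the activity of a tether and whether the membrane meets its lipid requirements. That becomes a problem with yeast CORVET and Vps21, which need about 10 mol% PI3P, substituted for PC in a complete dilinoleoyl vacuole mimic. The customary 1–2 mol% can make that complex appear inactive. These reactions, however, contain HOPS and Ypt7. HOPS tethers Rab-loaded liposomes across varied compositions, so the existing mixture is appropriate and the data will be analyzed in the ordinary way.

1. For each tube, we will compute the tethered fraction as 1 − (supernatant fluorescence after centrifugation / fluorescence beforehand).
2. We will subtract the buffer-only value from the same run and use the Rab-free tubes to assess dependence on Ypt7.
3. We will plot both preparations against concentration and report their paired differences with confidence intervals, treating independent runs as replicates.

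A consistent deficit will be read as lower tethering activity in the tagged preparation. No additional PI3P or new liposomes are needed.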